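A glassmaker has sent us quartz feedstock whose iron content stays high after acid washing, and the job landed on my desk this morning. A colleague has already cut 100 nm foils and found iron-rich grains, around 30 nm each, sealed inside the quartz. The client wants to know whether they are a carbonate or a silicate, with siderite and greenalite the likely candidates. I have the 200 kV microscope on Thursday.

My instinct is to keep the dose low, but what would that preserve? In a 200 nm selected area, one grain is about 1% of the volume, so I would mostly be protecting quartz. A smaller probe still crosses 70 nm of it. Nor can I just ignore its reflections, since electrons scattered by both crystals land in additional places.

What I need is for the quartz to stop being crystalline, and at this voltage it should turn amorphous before either candidate does. That experience comes from chert and has no dose figures attached, so I'll try a grain I can afford to lose.

I'll calibrate, take my pictures and save an untreated pattern. Then I'll leave the beam over the whole selected area, tightening it gently if necessary, though never to a point. When the quartz spots have melted into a 4 Å halo, I'll stop and check that the grain's spots haven't moved and no new ones have appeared.

Only then will I collect patterns for indexing. Siderite should give 3.59, 2.79, 2.35 and 1.73 Å. For greenalite I want an edge-on plate showing the roughly 23 Å superlattice as well as 7.2 Å, which alone could be a related silicate.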